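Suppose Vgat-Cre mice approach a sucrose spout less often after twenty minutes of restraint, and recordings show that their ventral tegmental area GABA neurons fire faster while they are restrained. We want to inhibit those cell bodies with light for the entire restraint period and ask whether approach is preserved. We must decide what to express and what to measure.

Let B(t) be the firing rate during restraint without light, and let s(t) be the fraction that light removes. The illuminated rate is L(t) = B(t) × [1 − s(t)], so remaining activity is R(t) = 100 × L(t)/B(t). B must come from restraint because stress itself alters firing.

Behavior may depend on s across all twenty minutes. A brief pulse samples only its initial value, and photocurrents from other preparations omit how this circuit responds to prolonged pumping. If suppression lasted just one minute, 95% of the restraint would go uninhibited, and necessary neurons could appear irrelevant.

Persistence must therefore decide the opsin. Here eArch3.0 can weaken inside a minute, whereas eNpHR3.0 can keep suppressing for thirty. Choose eNpHR3.0, with continuous 561 nm light at about 10 mW.

That premise rests on sparse evidence, with conflicting findings elsewhere, so measure R(t) with optrodes. Resolve the first minute in seconds and the remainder in minutes. Test each bin against 100% with Bonferroni-corrected one-sample tests, and confirm that R ends about as low as it begins.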